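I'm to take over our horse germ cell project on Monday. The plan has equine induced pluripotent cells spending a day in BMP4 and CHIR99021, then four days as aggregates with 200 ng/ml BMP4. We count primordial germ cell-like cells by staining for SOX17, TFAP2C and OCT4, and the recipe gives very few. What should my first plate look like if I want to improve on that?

Above all, I'll split one preinduced batch among zero, intermediate and 200 ng/ml aggregate BMP4. More BMP4 after this preinduction can suppress induction in rhinoceros cells, which is reason to check in horse before raising the dose. The zero wells could be my best, so they must never serve as the negative control. On day 4 I'll compare the triple-stained percentage and the yield, meaning positive fraction times live cells per aggregate. If added BMP4 wins, that dose stays. If zero wins and holds up on repetition, I'll adopt it.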